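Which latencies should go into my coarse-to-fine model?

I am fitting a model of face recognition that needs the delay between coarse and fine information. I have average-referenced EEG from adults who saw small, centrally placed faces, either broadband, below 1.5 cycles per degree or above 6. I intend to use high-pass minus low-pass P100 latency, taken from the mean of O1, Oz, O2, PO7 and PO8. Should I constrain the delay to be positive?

**Best answer:** Leave its sign free. Labs disagree about which P100 comes first, and about which is bigger.

Your larger risk is the five-channel mean. For stimuli like yours, the high-pass deflection can be negative at O1, Oz and O2 while remaining positive laterally. Mixing them can shift the apparent peak in just that condition, feeding an artificial delay into your model.

Use PO7 and PO8 separately for all three stimuli. Since this pattern may not hold in your setup, view each condition's grand average at all five channels, plus its topography around 100 ms, and require a positive peak everywhere you measure. A collapsed waveform cannot establish that.

Next, time the highest local maximum in each participant's condition averages within a common 60 to 140 ms window. If peaks approach the limit, move it later for everything and rerun. Flag missing peaks and verify that picks come before the P7/P8 N170.

Only then compute the delay for each hemisphere. Even lateral channels may retain overlapping activity, so an earlier peak does not prove faster processing.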